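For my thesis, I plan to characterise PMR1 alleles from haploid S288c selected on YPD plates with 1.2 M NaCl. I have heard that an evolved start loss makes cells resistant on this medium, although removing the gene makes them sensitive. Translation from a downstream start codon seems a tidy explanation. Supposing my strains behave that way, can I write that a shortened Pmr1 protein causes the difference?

**Best answer:** No. The reversal is real: evolved start-loss and missense alleles protect on those plates, and deletion sensitises. But leftover protein is conjecture, since you would see the same pattern if your allele were completely dead and the deletion also upset the gene next door.

You can establish that the mutation causes resistance. Recreate it at the ancestor's own locus, then spot it on 1.2 M NaCl alongside the ancestor, evolved clone and deletion. If it matches the evolved clone, call it sufficient, and offer both explanations as possibilities in your discussion.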